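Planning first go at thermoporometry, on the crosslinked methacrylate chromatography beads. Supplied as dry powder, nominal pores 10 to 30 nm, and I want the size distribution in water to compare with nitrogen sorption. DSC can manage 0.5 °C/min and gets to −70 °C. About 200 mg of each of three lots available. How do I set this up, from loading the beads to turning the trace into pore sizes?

Measure melting, since freezing supercools unpredictably.

1. Wet 20 mg with ethanol, exchange thoroughly into water and soak overnight.
2. Hermetically seal 5 to 10 mg with slight excess water, in triplicate.
3. Freeze to −40 °C, hold 10 minutes, then heat at 0.5 °C/min to 5 °C. Calibrate with water likewise.
4. Measure the depression ΔT from the bulk melting onset. Brun's melting relation gives radius (nm) = 32.33/ΔT + 0.68, so 10 to 30 nm diameters melt around −7.5 to −2.3 °C.
5. For dV/dr, multiply baseline-subtracted heat flow by ΔT²/32.33, then divide by heating rate (K/s), dry mass, ice density and temperature-corrected fusion enthalpy. This omits nonfreezing water.

Pierce and dry the pans afterwards for dry mass. Swelling may cause real differences from nitrogen sorption.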